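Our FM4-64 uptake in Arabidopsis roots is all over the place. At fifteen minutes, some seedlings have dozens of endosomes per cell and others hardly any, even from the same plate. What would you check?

I'd check dye delivery first, by comparing plasma membrane brightness in good and poor roots at identical settings. Your existing images may be enough. Dim outlines point to uneven staining, while bright outlines with empty cytoplasm point to timing, root condition or where you're imaging.

Uneven staining usually comes from roots floating, clumping or carrying agar. Submerge a few seedlings in 1 ml of liquid half-strength MS with 2 to 4 µM FM4-64, freshly diluted and well mixed. Use fresh solution for each batch, since tissue and plastic take up dye.

Next comes timing. If you stain several together and image them in turn, fifteen minutes can become thirty, so see whether counts rise with imaging order. Stagger the seedlings, giving each five minutes in dye, two quick rinses and a fixed chase. Bring all solutions to growth temperature, because cold medium slows uptake sharply.

Handling is the next suspect. Drying, pinching or squashing a root can suppress trafficking, while badly damaged cells flood with dye. Lift seedlings under the cotyledons, use a coverslip spacer and mount just before imaging. Streaming in the elongated cells is a handy health check.

Finally, compare the same cells. The lateral root cap labels readily and shields the epidermis beneath it, so a small change in depth or position can look like a big change in uptake. Pick one epidermal region at a set distance from the tip and take short stacks. Measure internal fluorescence relative to the plasma membrane as well as counting spots, using five to ten cells per root and about ten roots, with the root as your replicate.

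If the scatter persists, load the dye on ice for five to ten minutes, rinse cold and start the clock on transfer to warm medium. This synchronises uptake, although chilling disturbs the cytoskeleton, so treat every group alike. If you're using a mutant or transgenic line, also check that it isn't segregating.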